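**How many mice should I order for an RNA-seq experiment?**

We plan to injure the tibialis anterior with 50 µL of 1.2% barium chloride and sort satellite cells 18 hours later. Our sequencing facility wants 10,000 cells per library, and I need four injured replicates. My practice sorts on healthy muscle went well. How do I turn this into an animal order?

**Best answer:** Cut the injection to 10 µL before calculating anything. Barium chloride kills satellite cells as well as fibres, and 50 µL would leave you sequencing a few survivors whose division is delayed. Even 10 µL costs about half the population.

Muscles per library equals cells required divided by a conservative yield. Budgeting 1,800 cells per muscle, 10,000 ÷ 1,800 rounds up to six. With one leg injured, four replicates need 24 mice, plus controls. That yield rests on limited evidence, so check it in an 18-hour pilot alongside uninjured animals before ordering.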